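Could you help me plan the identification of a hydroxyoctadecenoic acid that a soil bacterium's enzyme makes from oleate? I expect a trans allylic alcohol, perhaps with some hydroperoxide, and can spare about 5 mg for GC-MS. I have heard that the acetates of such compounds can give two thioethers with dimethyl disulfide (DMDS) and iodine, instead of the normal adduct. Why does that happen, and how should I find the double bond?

I can't give you a proven mechanism. Loss of acetate followed by attachment of sulfur at either end of the allylic unit is one possibility. The behaviour itself is established for some trans monounsaturated allylic acetates. Little happens in one day at room temperature, and by four days two isomeric mono(methylthio) thioethers make up over half the mixture, with about a quarter as tris(methylthio) products and no detectable bis adduct. These products locate only the three-carbon unit, so the essential move is to reserve material for placing the oxygen.

1. Treat 1.4 mg overnight with 0.2 mL each of acetic anhydride and pyridine. This acetylates alcohols and turns hydroperoxides into enones.
2. Dry, then reduce for 5 minutes with 5 mg NaBH4 and 18.6 mg CeCl3·7H2O in 0.125 mL methanol plus two drops of chloroform. Quench with aqueous ammonium chloride, dry and extract with chloroform.
3. Give the dried extract four days at room temperature with 0.1 mL DMDS and 0.025 mL iodine in ether (60 mg/mL). Quench with 5% sodium thiosulfate and extract with hexane.
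4. Separately hydrogenate 3.0 mg over Adams' catalyst in ethanol for 10 hours at room temperature.
5. Hydrolyse each portion in acetonitrile/HCl. For the hydrogenated one, use 0.45 mL acetonitrile and 0.05 mL 5 N HCl at 75 °C for 4 hours. Acetylate, methylate and run GC-MS.

Alongside, treat methyl 8-acetoxy elaidate for four days and inject it unhydrolysed. If the bis adduct (mass 448) dominates, you can read bonds directly, but test its stability before hydrolysing. If thioethers (342) or tris products (436) dominate, assign only the unit.

The hydrogenated keto and acetoxy chains then settle the matter. A unit at carbons 8 to 10 with oxygen on carbon 10, for instance, means an 8,9 double bond. Set aside your 3.0 mg before adding any reagent.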